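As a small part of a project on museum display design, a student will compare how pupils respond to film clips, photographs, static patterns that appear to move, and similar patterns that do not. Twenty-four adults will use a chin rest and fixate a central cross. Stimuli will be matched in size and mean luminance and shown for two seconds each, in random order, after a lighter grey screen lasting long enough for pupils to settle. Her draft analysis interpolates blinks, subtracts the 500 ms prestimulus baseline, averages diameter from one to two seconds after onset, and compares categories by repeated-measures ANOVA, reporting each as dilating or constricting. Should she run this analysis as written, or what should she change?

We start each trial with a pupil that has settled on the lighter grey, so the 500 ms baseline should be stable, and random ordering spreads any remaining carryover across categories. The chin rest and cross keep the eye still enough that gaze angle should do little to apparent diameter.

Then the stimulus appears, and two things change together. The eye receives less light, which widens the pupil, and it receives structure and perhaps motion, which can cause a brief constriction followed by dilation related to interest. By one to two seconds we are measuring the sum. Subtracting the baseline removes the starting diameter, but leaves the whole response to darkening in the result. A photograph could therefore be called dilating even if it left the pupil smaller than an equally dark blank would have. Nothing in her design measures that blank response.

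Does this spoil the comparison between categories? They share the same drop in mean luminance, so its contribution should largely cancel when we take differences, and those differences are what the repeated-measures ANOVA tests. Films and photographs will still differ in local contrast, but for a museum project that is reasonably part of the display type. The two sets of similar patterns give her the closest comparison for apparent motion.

But would her window catch the difference between those two sets? If a brief constriction is followed by dilation, a pupil that dips and recovers could have the same late average as one that widens slowly throughout. We would give both the same label. Dropping the first second is safe only if the categories behave alike during it, and equal mean luminance doesn't guarantee that.

We can see that the window is vulnerable, but only experimental results can suggest what falls outside it. Responses usually overlap for just the first third to half of a second. Illusory patterns then tend to constrict the pupil, with recovery from about one second, while films, photographs and control patterns go on dilating it. These timings have limited support, and how much of the dip is perceptual remains uncertain.

She should score the full zero to two seconds and add a slope over roughly 400 to 650 ms, reporting differences between categories, because the late average risks turning a transient constriction into apparent dilation. Plotting a few pilot participants' traces will check that interval.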